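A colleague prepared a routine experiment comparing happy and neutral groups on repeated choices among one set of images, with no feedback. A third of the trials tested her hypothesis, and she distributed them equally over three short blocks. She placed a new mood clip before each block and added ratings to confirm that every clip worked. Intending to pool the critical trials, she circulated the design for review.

The review recommended moving every critical trial into the block after the first clip and preregistering that group contrast. Her ratings could look convincing throughout even as mood lost much of its influence over choices. Pooling equal blocks might then erase a third to a half of the effect, doubling or tripling the sample she needed. Secondary trials could fill the later blocks. Because the size of this decline is not well established, she should plot pilot choice differences by block and keep the even distribution only if they hold steady.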